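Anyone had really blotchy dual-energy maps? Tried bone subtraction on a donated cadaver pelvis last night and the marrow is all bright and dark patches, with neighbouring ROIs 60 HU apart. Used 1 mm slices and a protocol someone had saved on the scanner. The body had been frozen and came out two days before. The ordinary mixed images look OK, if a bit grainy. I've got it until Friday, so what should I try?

My best bet is noise. Bone subtraction amplifies it severalfold, so slightly grainy 1 mm images can give very blotchy maps. Incomplete thawing comes next, as a pelvis can still be frozen inside after two days.

To tell them apart, scan twice without moving anything. Patches that change are noise, while those that stay put come from the specimen or a systematic artefact.

- For noise, reconstruct at 3 mm with a soft quantitative kernel and iterative reconstruction, which you can try on last night's raw data. Then rescan with automatic exposure control off, a CTDIvol of 30 to 40 mGy, pitch around 0.6 and the widest kV separation available. Use ROIs of at least 1 cm².
- For ice, look in the deep muscle and bladder for sharply edged dark regions, since ice reads around minus 80 HU. If you find any, thaw for another 24 to 48 hours, as the mortuary allows.
- For postmortem gas, check the marrow on thin slices with a lung window, and keep ROIs clear of bubbles.

Rescan today, and keep a slot on Thursday for a fully thawed run. If it's still noisy, average four repeat scans to halve the noise. If that fails and you're processing split-filter scans in Siemens LiverVNC, try turning off its iodine beam-hardening correction and using a calcium ratio measured in a pelvis-sized phantom, as the correction can make calcium subtraction unstable at that size. Any remaining patches may be real red and yellow marrow. Save the raw data and both energy series so you can keep reprocessing after Friday.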